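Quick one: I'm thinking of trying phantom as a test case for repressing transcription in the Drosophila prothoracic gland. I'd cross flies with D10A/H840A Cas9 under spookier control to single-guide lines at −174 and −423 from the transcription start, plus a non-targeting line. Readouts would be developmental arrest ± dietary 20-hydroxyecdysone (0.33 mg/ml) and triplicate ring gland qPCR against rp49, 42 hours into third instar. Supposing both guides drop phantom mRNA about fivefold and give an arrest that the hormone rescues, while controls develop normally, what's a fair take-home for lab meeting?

Repression by catalytically dead Cas9 alone was established in bacteria, where accessible DNA and compact promoters let a bound protein obstruct polymerase directly. The prothoracic gland instead has chromatin and many endoreplicated gene copies, and these guides sit upstream of the core promoter. Weak repression would therefore be a reasonable worry beforehand. However, phantom depends on nearby upstream regulatory elements, where bound Cas9 could obstruct activators, and a fivefold drop would show that the approach works well enough here. With both nuclease sites inactivated, cutting is not a credible explanation.

Staging also deserves thought, because phantom expression rises late in third instar, and delayed larvae could show less transcript at 42 hours simply by missing that rise. To explain everything, though, both guides would have to cause a hormone-rescuable arrest by some route other than phantom. Two different sequences are unlikely to share such an off-target effect, and normal development with the non-targeting guide argues against Cas9 toxicity. Delay and reduced ecdysone feedback could enlarge the measured drop, but are unlikely to originate it. Measuring disembodied or shadow in the same cDNA would help size that contribution.

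A fair take-home is that gland-specific dead Cas9, directed to either upstream site, represses phantom enough to cause ecdysone-deficient arrest, with about 80% less mRNA at the sampled time and rescue by 20-hydroxyecdysone. That is a successful proof of principle without an added repressor domain, although the precise blocking mechanism and the efficiency at other genes remain open.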